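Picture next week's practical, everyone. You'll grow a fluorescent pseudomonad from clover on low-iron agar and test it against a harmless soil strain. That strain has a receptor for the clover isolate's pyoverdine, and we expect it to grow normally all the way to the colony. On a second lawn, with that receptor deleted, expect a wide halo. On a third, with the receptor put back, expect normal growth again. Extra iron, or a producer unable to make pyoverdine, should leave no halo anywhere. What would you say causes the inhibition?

You'll want to say iron starvation, so let's see whether you've earned it. People get into trouble when their only evidence is the producer mutant and the iron supplement. Those are two ways of turning off one pathway, and both can abolish antagonism that pyoverdine by itself doesn't account for. In that position you leave the inhibitor unnamed until a purified compound does the job at a realistic dose.

Now look at what your three lawns give you. You haven't touched the producer, so each lawn meets the same mixture of secretions. Cells that can collect iron from pyoverdine grow perfectly well in that mixture. Take away their receptor and they stop. Give it back and they recover. Whatever else the colony releases, growth turns on whether the indicator can reach the iron that pyoverdine holds. That is evidence about the mechanism from the receiving end, and you don't need a chromatography column to interpret it.

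So measure the halos on all three lawns, and with that pattern, conclude that pyoverdine inhibits by withholding iron.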